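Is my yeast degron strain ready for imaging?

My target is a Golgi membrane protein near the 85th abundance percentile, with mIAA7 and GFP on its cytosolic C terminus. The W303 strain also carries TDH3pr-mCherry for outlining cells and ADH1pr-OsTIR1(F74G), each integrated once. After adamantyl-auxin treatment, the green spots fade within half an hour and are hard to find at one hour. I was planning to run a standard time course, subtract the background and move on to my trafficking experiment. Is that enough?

Yes, your plan is sound. A strain like this needs rethinking when the very strong TDH3 promoter drives the auxin receptor, because surplus receptor can increase degradation in untreated cells and make induced depletion less complete. In yours, TDH3 only drives the red marker. The receptor is under ADH1, which is the moderate level you want, so there is no reason to rebuild anything.

You can run the routine validation like this.

1. Prepare two controls that both carry the mCherry marker. One should have no GFP tag, and its green signal is B. The other should have the tagged target but no receptor, and its signal is N.

2. Grow them and your experimental strain in the same medium, and use identical acquisition settings throughout.

3. Give the growing experimental culture 0.5 µM adamantyl-auxin. Measure green signal per cell, F(t), at 0, 15, 30, 60, 90 and 120 minutes. Use fresh fields each time so that bleaching does not pass for degradation.

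4. Get the basal loss from 1 − (F(0) − B)/(N − B), and check that the starting level suits your experiment.

5. Get the proportion left from (F(t) − B)/(F(0) − B). Use whole-cell intensity, since spots can become hard to see while some protein is still present.

6. Compare the curve with what is achievable at your target's abundance, which is roughly a tenth left after 30 minutes and under a twentieth after 60. Being in an organelle membrane is no obstacle when the degron faces the cytosol, as yours does. You would only need to troubleshoot if the curve stalled above 10%.

Those reference values come from a small set of abundant, C-terminally tagged proteins, so take the timing from your own measurements. Pick the earliest point with enough depletion and start the trafficking experiment there.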